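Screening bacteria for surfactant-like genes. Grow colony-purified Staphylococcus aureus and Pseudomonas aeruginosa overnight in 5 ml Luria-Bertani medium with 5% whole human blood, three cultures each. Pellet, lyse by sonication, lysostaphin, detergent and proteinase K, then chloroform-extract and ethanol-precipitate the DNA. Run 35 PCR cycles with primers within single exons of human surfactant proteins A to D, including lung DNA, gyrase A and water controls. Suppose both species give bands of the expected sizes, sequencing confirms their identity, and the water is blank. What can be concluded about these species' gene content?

The bacterial samples differ from the water blank in more than containing bacteria: they were grown with human blood. Each culture received 0.25 ml, containing roughly one to two million leukocytes, or about 10 micrograms of human DNA. Every leukocyte carries the surfactant genes, whether or not it expresses them.

Leukocytes, nuclei and debris pellet with bacteria, and the extraction recovers their DNA too. Bacterial nucleases may degrade much of it overnight, but 35 cycles can detect tens of copies from a starting supply of millions. Degradation would have to be almost complete, and short exon targets tolerate fragmentation. Colony purification gives no protection because the blood is added afterwards.

The controls do not separate these sources. Water tests the PCR reagents, gyrase A confirms amplifiable bacterial DNA, and lung DNA shows that the primers work. Primers within single exons give the same product from human genomic DNA as from a hypothetical intronless bacterial copy. Sequencing excludes mispriming, but a match to human sequence is exactly what carryover predicts. All three cultures of both species share the same exposure.

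Nothing can therefore be concluded about surfactant genes in either species, and the bands most likely come from the blood donor. The screen should be repeated after passage in blood-free medium, alongside uninoculated blood medium taken through the whole extraction and a human-specific PCR such as Alu. The bands are expected to disappear without blood. Any that persist would need genome sequence linking them to bacterial flanking DNA.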